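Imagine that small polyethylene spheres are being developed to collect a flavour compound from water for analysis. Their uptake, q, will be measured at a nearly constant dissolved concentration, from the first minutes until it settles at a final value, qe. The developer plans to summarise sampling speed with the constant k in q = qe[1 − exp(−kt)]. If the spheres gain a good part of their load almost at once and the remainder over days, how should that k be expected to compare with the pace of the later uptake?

Start from dq/dt = k(qe − q). Integrating from zero gives the developer's equation, provided one timescale operates throughout.

Now let a brief fast phase add extra uptake. Afterwards the same rate law holds, but the curve extrapolates back to an intercept q0:

q = qe − (qe − q0)exp(−kt).

The origin does not lie on this branch, so fit it with q0 free and (0,0) omitted. Forcing q0 to zero makes k rise to accommodate the early gain.

To describe the changeover itself, let an initial rate r0 fade with relaxation time τ while the slow law takes over:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)].

Integrate from q(0) = 0 and fit this too, since a small q0 can conceal blending.

For organics entering polystyrene or polypropylene with this shape, the forced-zero k is often about double the slow value and sometimes tenfold. In polyethylene, treat an overestimate as a risk to check with both refits, comparing residuals and starting values. If k drops substantially, quote the two phases separately, and prefer one sampler over another only where both refits agree.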